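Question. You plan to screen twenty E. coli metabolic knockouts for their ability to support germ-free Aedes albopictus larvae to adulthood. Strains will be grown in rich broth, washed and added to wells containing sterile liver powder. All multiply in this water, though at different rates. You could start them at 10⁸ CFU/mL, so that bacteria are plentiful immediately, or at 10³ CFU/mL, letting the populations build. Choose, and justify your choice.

Model answer. The design withholds a function while introducing material that might substitute for it. Wherever the background already meets a need, providing the function adds little, and its importance is underestimated. A DNA element introduced into a leaf can similarly ignore an added methylating enzyme despite depending on methylation, probably because the leaf has already methylated it.

Here the background supply is the inoculum, since larvae digest bacteria and these were raised on rich broth. A knockout could therefore match wild type, and a useful pathway be discarded. In Aedes aegypti, 10⁸ CFU/mL can entirely mask substantial defects, probably for this reason. With another species and diet, masking is a suspicion that needs checking.

I would choose 10³ CFU/mL, so that nearly all bacterial biomass forms in the well. I would first pilot wild type at 10³, 10⁴, 10⁶ and 10⁸ beside germ-free controls, raising the dose only if reliable development requires it. Unequal growth would be tracked by plating water and washed larvae. Finally, I would repeat hits at 10⁸. A defect that occurs with normal counts at the low dose, and disappears at the high one, would show that masking happens in this species too.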